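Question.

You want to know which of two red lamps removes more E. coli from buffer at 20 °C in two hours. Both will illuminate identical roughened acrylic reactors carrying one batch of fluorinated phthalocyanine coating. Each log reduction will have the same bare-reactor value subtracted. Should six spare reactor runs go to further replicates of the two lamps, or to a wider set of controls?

Model answer. The baseline is made of a different surface from the test, and a control with its own activity can cause too much to be deducted. Force-free controls for fluorescent tension sensors, for instance, can read as more stretched than the working sensor. Here, the coating can nearly abolish the cell loss seen on bare acrylic, probably by reducing adhesion, so subtraction may understate killing under both lamps.

To change the choice of lamp, however, that error must differ between them. It cannot, because one number is taken from both: (A − C) − (B − C) = A − B. Keep the planned subtraction, give each lamp three more replicates, and report the difference in log reduction with its confidence interval.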